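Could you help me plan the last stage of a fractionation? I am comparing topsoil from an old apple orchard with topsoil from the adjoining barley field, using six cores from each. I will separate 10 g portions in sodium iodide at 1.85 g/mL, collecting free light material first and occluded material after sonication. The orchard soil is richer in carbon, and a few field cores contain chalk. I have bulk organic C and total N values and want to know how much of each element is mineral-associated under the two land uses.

Your mineral-associated values will come from a pellet that has soaked in concentrated sodium salt. Sodium occupies its exchange sites, while the high salt concentration keeps the particles clumped. Rinsing lowers that concentration and raises pH, which probably explains why organic matter escapes into the water. Three washes can remove around a tenth of total soil carbon, and spinning harder cannot retrieve what has dissolved. Your richer orchard soil may lose more, so the essential decision is to leave the pellets unwashed.

1. Analyse the iodide powder and confirm that it is free of C and N.
2. Use that liquid for every core, and calibrate sonication in it. Rinse the light fractions as normal.
3. After the last separation, aspirate all the liquid you can. Move the pellet into a tared dish, keeping any transfer water with it.
4. Dry at about 50 °C to constant mass and record the weight, salt included. Grind the whole sample and keep it in a desiccator, since the iodide absorbs moisture.
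5. Acid-fumigate weighed subsamples of chalky material for organic C, relating results to their mass before fumigation. Use a fume hood because iodine may be released.
6. Agree halogen trapping with the analyser operator, as the effect on instrument wear is not established, and measure C and N.
7. Calculate each element's pool (g/kg soil) as measured concentration (g/kg) × salt-inclusive fraction mass / starting dry soil mass. The salt's dilution cancels.
8. Calculate recovery as 100 × summed light and heavy pools / bulk content. Expect roughly 90% or more for carbon. Nitrogen above 100% suggests contamination, but with iodide a fifth to a half may be missing regardless of washing, so interpret its distribution cautiously.

Evidence on washing losses covers few soils. To gauge yours, wash a spare replicate and compare its carbon pool with the unwashed one.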